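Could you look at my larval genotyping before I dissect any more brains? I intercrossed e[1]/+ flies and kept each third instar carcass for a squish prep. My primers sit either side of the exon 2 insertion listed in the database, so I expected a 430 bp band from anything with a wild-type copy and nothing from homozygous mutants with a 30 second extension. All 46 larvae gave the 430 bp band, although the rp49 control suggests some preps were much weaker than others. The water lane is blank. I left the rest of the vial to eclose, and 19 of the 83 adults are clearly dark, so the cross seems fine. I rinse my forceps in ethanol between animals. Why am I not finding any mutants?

My best bet is that your mutant chromosome also gives 430 bp, because e[1] can amplify at wild-type size across its annotated exon 2 insertion. This may not hold for every stock, so test yours. Your 19 dark adults out of 83 fit a quarter, so you have probably dissected about 11 mutants already. The other candidate is carryover, since ethanol doesn't destroy DNA and a water lane doesn't test your forceps.

Before dissecting more, squish four dark adults with fresh tips and no forceps. Run them beside a wild-type fly and a buffer-only prep, including rp49 for each.

- If the dark flies give a strong 430 bp band, drop this assay. A transposon primer won't rescue it, because homozygotes would keep that band and resemble heterozygotes. Sequence both parental stocks for a tightly linked polymorphism, or switch to e[11], whose roughly 500 bp deletion shows by ordinary PCR. Validate either on known genotypes, and outcross a new allele before comparing phenotypes.
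- If they give only rp49, suspect carryover. Clean forceps in 10% bleach, rinse well, use a fresh dissection drop per larva and try 28 to 30 cycles.
- If the buffer-only prep amplifies, replace the squish buffer and proteinase K.

Keep the existing preps for retesting, ideally with a marker that positively identifies each chromosome so that weak preps can't pass as homozygotes.

You can also skip PCR. Cross e[1]/TM6B, Tb flies to e[1] homozygotes and take non-Tubby larvae. For controls, use a separate cross to wild type, because TM6B itself carries ebony.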